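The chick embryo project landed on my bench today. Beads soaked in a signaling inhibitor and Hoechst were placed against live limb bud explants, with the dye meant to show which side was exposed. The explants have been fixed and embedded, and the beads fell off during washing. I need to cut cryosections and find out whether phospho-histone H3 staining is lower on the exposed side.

With the beads gone, Hoechst is my only map, and staining could destroy it. Even dye that stays put through fixation and cutting can spread to all nuclei in buffer. I'll therefore air-dry the sections under a dark cover and capture the dye and limb outline before adding any liquid. Antibodies come afterward. I'll superimpose the images using tissue contours and read the exposed side from the dry one. I only know of this spreading as a qualitative observation in tumors, so I'll photograph an extra limb section before and after a rinse.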